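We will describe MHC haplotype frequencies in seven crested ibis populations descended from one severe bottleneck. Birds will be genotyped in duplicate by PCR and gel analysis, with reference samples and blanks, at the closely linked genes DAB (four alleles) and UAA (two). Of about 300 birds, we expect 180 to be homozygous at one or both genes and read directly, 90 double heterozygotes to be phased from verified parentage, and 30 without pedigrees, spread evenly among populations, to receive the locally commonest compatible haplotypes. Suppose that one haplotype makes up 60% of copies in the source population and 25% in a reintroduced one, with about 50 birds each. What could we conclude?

Each population contributes about 100 haplotype copies, so the comparison is roughly 60 copies against 25. Most are read directly or phased from parentage. Assigning the commonest compatible haplotypes to the remaining birds could inflate locally common types, so we should ask how much of the gap that could create.

Thirty birds spread over seven populations is only four or five in each. A double heterozygote carries either one copy of a given haplotype or none, so a wrong assignment changes its count by at most one. Even if every assignment were wrong, its frequency would move by no more than about five percentage points per population. With both populations biased in the worst directions, the 35-point gap would still be about 25 points. Close linkage and a severe bottleneck also tend to leave few haplotypes in circulation, making most assignments likely to be right. Phasing therefore cannot account for the difference.

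Treating copies as independent gives a rough 95% interval of 22–48 points for the gap. Relatedness among birds would widen this somewhat, but the contrast is large. Founder sampling and later drift could readily produce it, without any need for selection.

We would conclude that the two populations differ substantially in MHC haplotype frequency, with this haplotype less than half as common in our reintroduced sample as in the source, at 25% against 60%.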